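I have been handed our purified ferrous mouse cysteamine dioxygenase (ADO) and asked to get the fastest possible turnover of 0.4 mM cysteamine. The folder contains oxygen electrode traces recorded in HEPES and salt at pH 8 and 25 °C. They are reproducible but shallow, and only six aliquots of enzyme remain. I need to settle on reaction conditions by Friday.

Shallow traces like these arise when ADO works in plain buffer, where cysteamine seems to bind the iron mostly through its thiolate alone. Concentrated glycerol apparently favors productive binding through both thiolate and amine. I am well below KM, so 55% glycerol should give me about seven times the rate despite the viscosity. A few percent would do little, and sucrose, PEG-200 or BSA would inhibit.

Per mL, I will mix 688 µL of 80% (v/v) glycerol, 40 µL of 0.5 M HEPES at pH 8 and 50 µL of 1 M NaCl. That leaves 222 µL for water, enzyme and fresh cysteamine, which goes in last. I must deduct any glycerol arriving with the enzyme and equilibrate thoroughly with air, since oxygen transfer will be slower.

The evidence is thin, so I will first compare initial rates at 0, 40 and 55%, each with an enzyme-free blank. Oxygen uptake need not mean product, so I will also measure hypotaurine in gently aerated reactions, using glycerol-matched standards. The winning percentage then stays fixed for every run.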